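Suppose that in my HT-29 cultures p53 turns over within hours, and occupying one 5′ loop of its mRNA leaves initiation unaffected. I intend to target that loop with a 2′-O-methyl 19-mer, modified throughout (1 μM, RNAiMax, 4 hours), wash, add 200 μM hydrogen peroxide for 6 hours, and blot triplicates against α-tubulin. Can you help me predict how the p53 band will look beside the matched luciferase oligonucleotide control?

The first thing to ask is what the bound oligonucleotide could do besides occupying the loop. An antisense duplex can recruit RNase H and destroy the message, which would lower p53 even with initiation intact. However, RNase H needs a stretch of DNA-like residues, and your 19-mer is 2′-O-methyl throughout. With no DNA gap, that route is effectively closed, and a fully modified single strand is also a poor guide for Argonaute cleavage.

RNAiMax and 1 μM oligonucleotide can stress cells, particularly if the backbone is phosphorothioate. Your luciferase control receives the same lipid, chemistry and wash, though, so changing the comparison would take a sizeable sequence-specific toxic effect. Nothing here points to one. The wash removes extracellular material, while the internalised, nuclease-resistant oligonucleotide should persist through the next six hours.

Peroxide can alter both translation and p53 stability, and its effective dose depends on cell density and on pyruvate in the medium. Those effects are also shared between the two arms, and 200 μM for six hours is unlikely to disturb α-tubulin in one arm selectively. HT-29 carries R273H mutant p53, which is usually abundant and long-lived and could mask a change in synthesis. Taking your turnover of hours as given, however, a substantial block would have time to show. The mutation mainly means that you should not count on strong induction by peroxide.

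I would expect a p53 band at about 53 kDa with essentially the same intensity as the luciferase control after normalising to α-tubulin, giving a ratio near one. The message remains intact, initiation continues, and any peroxide response should appear in both lanes. That match would fit your premise, although the blot alone would not show that the oligonucleotide had reached and bound the loop.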